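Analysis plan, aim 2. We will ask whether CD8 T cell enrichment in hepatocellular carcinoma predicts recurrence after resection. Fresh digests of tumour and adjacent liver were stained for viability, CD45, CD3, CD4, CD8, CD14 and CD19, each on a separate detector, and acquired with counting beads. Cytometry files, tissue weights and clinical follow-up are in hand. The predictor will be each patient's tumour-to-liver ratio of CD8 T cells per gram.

Some genuine CD8 T cells in human liver carry surface CD14, apparently acquired from myeloid neighbours. They typically approach a tenth of CD8 cells, occasionally nearly half, and can be commoner in tumour. A routine CD14-negative gate would therefore distort our ratio differently in each patient.

We will gate lymphocytes by scatter, then strict singlets and live, CD45-positive, CD19-negative, CD3-positive, CD8-positive, CD4-negative events. Scatter and CD3 will remove monocytes. Only afterwards will we measure the CD14-positive fraction, f, against a fluorescence-minus-one control. To check for doublets, we will confirm that these events match other CD8 cells in size, CD45 and CD3 intensity.

The recurrence model will use total CD8 counts, with both subsets tabulated. For each patient we will also report (1 − f in tumour)/(1 − f in liver), the factor by which CD14 exclusion would have multiplied the ratio.

Laboratories disagree on this subset's abundance, so we will examine our own distribution of f, recording age and dissociation method, before claiming that retaining it mattered.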